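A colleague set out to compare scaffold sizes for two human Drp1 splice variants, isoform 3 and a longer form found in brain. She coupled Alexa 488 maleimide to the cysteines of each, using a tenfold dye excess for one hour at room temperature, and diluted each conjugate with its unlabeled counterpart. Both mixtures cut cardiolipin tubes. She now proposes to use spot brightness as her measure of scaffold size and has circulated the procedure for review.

Assay each conjugate without any unlabeled protein before interpreting brightness. These labeling conditions leave isoform 3 with almost no lipid-stimulated GTPase activity and can also prevent binding. The cuts may be entirely the work of unlabeled molecules, so a dim spot could reflect poor probe incorporation into a large scaffold.

Run malachite green assays on each conjugate and its unmodified parent at 37 °C, with 1 µM protein and 1 mM GTP in magnesium-containing buffer. Divide the rate with liposomes (100 µM lipid, 25 mol% cardiolipin) by the basal rate. Drop any probe scoring about one, and inspect absolute rates too. Then leave each probe on tubes for ten minutes, wash, and look for retained fluorescence.

If replacements are needed, screen monomeric EGFP fusions and a BODIPY-FL iodoacetamide conjugate. BODIPY can maintain stimulation, although the protein may aggregate. GFP compromises both ends, and laboratories report conflicting results on which suffers less. An equimolar blend of C-terminal fusion and unlabeled protein can work for isoform 3. That may not transfer to her bench or to the brain variant, so she should qualify probes separately for each.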